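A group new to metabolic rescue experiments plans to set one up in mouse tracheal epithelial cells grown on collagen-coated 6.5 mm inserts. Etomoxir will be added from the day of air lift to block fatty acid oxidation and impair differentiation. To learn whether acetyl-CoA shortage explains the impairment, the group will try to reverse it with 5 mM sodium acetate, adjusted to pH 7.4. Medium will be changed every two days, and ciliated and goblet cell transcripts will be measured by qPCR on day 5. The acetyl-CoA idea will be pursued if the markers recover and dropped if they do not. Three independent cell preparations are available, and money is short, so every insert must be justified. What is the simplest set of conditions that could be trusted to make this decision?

The obvious minimum is vehicle, etomoxir, and etomoxir plus acetate. Whether that suffices depends on how recovery or its absence could mislead you.

Suppose the markers recover. Acetate might promote differentiation in any culture, lifting the markers without correcting what etomoxir did. Conversely, 5 mM acetate might itself suppress differentiation and conceal a real rescue. Three conditions cannot reveal either effect, so acetate alone earns its inserts.

A sodium chloride control is harder to justify. The pH is adjusted, and 5 mM added sodium is small beside the roughly 150 mM in medium. Acetate exhaustion is also unlikely with so few cells and feeding every two days. Day 5 is early for mature cells, but early transcripts such as Foxj1 and Spdef are suitable, and vehicle against etomoxir will show whether there is a deficit to rescue.

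The more serious risk is a false negative. Acetate must be joined to coenzyme A by the cells, and high etomoxir concentrations can sequester coenzyme A and inhibit respiratory complex I. Acetate could then fail even though acetyl-CoA is short. Nothing in your plan excludes this, and transcripts alone would not expose it.

I would run four conditions, namely vehicle, acetate, etomoxir, and both, with matched solvent and one insert per condition from each preparation. That is 4 × 3 = 12 inserts. Take two precautions that need no more inserts. Keep etomoxir in the low micromolar range, and save protein from the RNA extractions to blot acetylated against total histone H3 as an indirect check on acetyl-CoA supply.

Pursue the idea if, in all three preparations, etomoxir's fold reduction in markers is clearly smaller with acetate than without, and the markers rise toward vehicle levels. Drop it if acetate restores acetylation and is harmless alone, yet the markers stay low. If acetylation stays low too, the idea remains untested. Partial rescue is my tentative expectation, and I am fairly confident this design would detect a large rescue, though not a subtle one.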